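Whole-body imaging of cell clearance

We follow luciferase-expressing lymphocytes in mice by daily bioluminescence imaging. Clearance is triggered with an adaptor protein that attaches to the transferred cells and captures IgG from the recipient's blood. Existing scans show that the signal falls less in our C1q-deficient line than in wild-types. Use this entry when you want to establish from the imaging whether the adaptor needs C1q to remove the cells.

1. Give both genotypes, including vehicle controls, one batch of polyclonal IgG a day before transfer. Their own antibodies may form different complexes even at equal totals, because subclass matters. Avoid monoclonals, which risk fatal reactions.
2. Image until clearance plateaus, since early scans may reflect speed.
3. Calculate 1 − (treated signal / mean vehicle signal) within each genotype, because baselines may differ.
4. Suspect C1q only if the gap survives, since antibody differences could explain it all. Closure means "not required under these conditions", because added IgG can mask modest contributions.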